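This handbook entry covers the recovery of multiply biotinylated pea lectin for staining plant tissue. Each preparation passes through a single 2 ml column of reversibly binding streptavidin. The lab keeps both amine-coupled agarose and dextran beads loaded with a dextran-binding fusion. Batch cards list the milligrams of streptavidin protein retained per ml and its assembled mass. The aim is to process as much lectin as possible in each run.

Batch figures arise from protein uptake, which stops when the beads fill. Bulky fusions can fill them so sparsely that amine-coupled agarose binds roughly double the target.

1. Convert each figure to nmol/ml using the whole assembled mass, because milligrams favour heavier ligands.
2. Multiply by lectins bound per tetramer, provisionally 1.0 for agarose and 1.5 for the fusion, because orientation improves only this factor.
3. Pack the resin with the larger product, since the bed cannot grow.
4. Overload a column and measure retention, because these factors may not suit lectin.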